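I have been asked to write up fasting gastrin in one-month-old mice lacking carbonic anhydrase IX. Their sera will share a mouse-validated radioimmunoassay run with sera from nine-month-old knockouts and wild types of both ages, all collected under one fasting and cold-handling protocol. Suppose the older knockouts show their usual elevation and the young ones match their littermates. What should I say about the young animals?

I need to decide whether "no difference" would describe the mice or merely the measurement. I would doubt it if my only assurance were that someone had used the assay on mice before. A human gastrin ELISA with just that history is said to miss the difference between known high-gastrin mice and their controls. In that position, I would want such animals run beside mine.

Here they are already in the run. By about nine months, this knockout has close to twice the wild-type fasting gastrin. Seeing that elevation would show that the assay detects a modest rise in the mouse's own hormone, in serum collected just as the young animals' serum was. The assay is also validated for mice, and an absence of elevation at one month fits what is known of the line.

I therefore have no reason to order another strain or try a second assay. I will make the ordinary comparison with littermates, give its confidence interval and report no detectable rise in fasting gastrin at one month.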